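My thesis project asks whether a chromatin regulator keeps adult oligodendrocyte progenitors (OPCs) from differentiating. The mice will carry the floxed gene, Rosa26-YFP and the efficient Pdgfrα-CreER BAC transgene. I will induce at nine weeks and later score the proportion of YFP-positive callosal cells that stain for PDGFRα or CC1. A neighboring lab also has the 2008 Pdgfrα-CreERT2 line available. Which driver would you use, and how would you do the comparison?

Most people would start with the efficient driver, and here they would be right. The time to borrow your neighbors' line is when tracing with Tau-mGFP. With that reporter, the efficient driver gives unexplained labeling so extensive that individual cells cannot be identified, and one accepts lower deletion to get countable cells.

Your reporter is Rosa26-YFP, with which the efficient driver is reported to label OPCs specifically. You are also scoring cell bodies by their markers, so you have no need of a membrane label for internodes. The less efficient line would leave more OPCs with an intact regulator and could dilute the effect you are seeking.

Treat mutants and gene-intact controls with the same tamoxifen schedule, and include your usual vehicle controls. Measure deletion independently of YFP, and check that a similar fraction of OPCs is labeled in each genotype. Then calculate the PDGFRα-positive and CC1-positive shares of YFP cells for each mouse and compare the groups. Go ahead with the cross you have planned.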